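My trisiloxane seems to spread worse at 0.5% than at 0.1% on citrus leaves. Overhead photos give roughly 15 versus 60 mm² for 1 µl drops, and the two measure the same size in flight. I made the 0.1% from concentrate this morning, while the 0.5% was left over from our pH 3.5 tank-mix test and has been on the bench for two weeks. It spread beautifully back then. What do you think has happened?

Your old solution has almost certainly hydrolysed. Trisiloxanes are most stable near neutral pH, and at pH 3.5 they can lose their superspreading within hours to days. That fits its good performance two weeks ago. It can't be rescued by neutralising, so make a new batch.

To confirm, prepare fresh 0.1% and 0.5% in the same neutral water and put 1 µl drops of these and the old solution on the same leaf, well apart. Repeat on about five leaves, photographing at a fixed time such as 60 seconds. Include a freshly made 0.5% in the pH 3.5 mix, tested immediately. If that spreads well and the old one doesn't, ageing is your answer.

If even the fresh neutral 0.5% trails the 0.1%, you also have a concentration effect, since trisiloxane spreading can peak and then decline as you add more. A series at 0.05, 0.1, 0.2 and 0.5% will locate the best rate. If the fresh tank mix lags its neutral equivalent, another ingredient is probably interfering, so add the components back one at a time.

In future, make solutions on the day and keep them at about pH 6.5 to 7.5. When the mix has to be acidic, add the trisiloxane last and use it straight away.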